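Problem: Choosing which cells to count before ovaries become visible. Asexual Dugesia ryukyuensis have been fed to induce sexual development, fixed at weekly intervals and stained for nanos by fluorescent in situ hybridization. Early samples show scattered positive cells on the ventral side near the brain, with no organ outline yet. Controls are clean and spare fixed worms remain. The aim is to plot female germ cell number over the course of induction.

Action: Stain the spare worms for nanos and the species' piwi-1 counterpart in separate channels, with DAPI. Evaluate the channels independently, skip the eyes, and count a nucleus only when both signals surround it in one confocal plane. Plot these cells per animal, keeping nanos-only cells as a separate series. As the worms mature, use position as well, since yolk progenitors may carry both markers.

Reason: Clean controls do not establish cell identity. In sexual Schmidtea mediterranea hatchlings, over half the nanos-positive cells in this area lack piwi-1 and are probably somatic. That may or may not hold in Dugesia, and the double stain lets you find out. Requiring klf4l is risky because it can mark only a subset of female germ cells.

Check: Neoblasts at the same depth must show clear piwi signal. If they are faint, fix the staining before discarding cells.

Existing counts: Multiply each by the coexpressing fraction measured for that region and week. The 0.4 factor for day-old S. mediterranea does not transfer to these animals.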